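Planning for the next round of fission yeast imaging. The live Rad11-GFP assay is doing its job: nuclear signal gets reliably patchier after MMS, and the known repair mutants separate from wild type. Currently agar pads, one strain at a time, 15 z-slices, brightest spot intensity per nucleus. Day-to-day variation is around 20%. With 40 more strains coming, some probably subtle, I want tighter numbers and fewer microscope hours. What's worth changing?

I'd change the metric first, then move to multiwell imaging with controls on every plate. Brightest spot intensity follows illumination, focus and expression level, so some of your 20% can probably be removed using images you already have.

1. Use a ratio within each nucleus. After background subtraction, try the coefficient of variation of pixel intensity, or the fraction of signal above about 1.5 times the nuclear median. Keep whichever best separates your mildest known mutant from wild type across days.

2. Replace pads with a glass-bottom 96-well plate coated with soybean lectin (about 1 mg/ml). With saved positions and autofocus, 10 to 12 strains per session is realistic. Without a motorized stage, put several small pads on each slide.

3. Try 7 slices at 0.5 to 0.6 µm. Subsample your existing stacks first to check that the separation survives. A high-NA 60x objective captures nearly three times the area of a 100x.

4. Standardize the cultures. Use filter-sterilized EMM, an OD600 of 0.2 to 0.5, a fixed temperature and freshly diluted MMS. Stagger additions to match the imaging order, or the last well gets a longer treatment.

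5. Include wild type and one known mutant on every plate, plus untreated wells for each strain. Imaging wild type both first and last reveals drift. Analyze with day as a blocking factor.

6. Collect about 200 nuclei per condition on three separate days, shuffling well positions. Beyond that, extra cultures help more than extra cells. Retest borderline strains with independent isolates.

Before starting, try half and a quarter of your MMS dose, since a saturated response hides subtle differences. Record cell length too, because altered cell cycle distributions can mimic repair phenotypes.

If staggering proves unmanageable, fixation lets you image whenever convenient, but first check against live cells that the patchiness survives. For the subtlest candidates, mix in wild type carrying a red marker, so both strains share exactly the same treatment and optics.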